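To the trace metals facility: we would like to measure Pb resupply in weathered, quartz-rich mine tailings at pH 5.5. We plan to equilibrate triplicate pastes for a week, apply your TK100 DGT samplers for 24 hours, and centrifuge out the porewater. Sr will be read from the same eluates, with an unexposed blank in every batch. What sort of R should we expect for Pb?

Contaminated samplers are the usual fear with Pb, and your batch blanks will catch those. What they can't catch is an effect of the sampler on the sample. When a collector sheds a reactive substance into a still, poorly buffered material, it may extract what it was meant merely to intercept.

Our TK100 resin sheds protons as it takes up cations. In soils it gives Pb R values roughly three to ten times those from Chelex, probably by acidifying the contact zone, and weak buffering seems to make this worse. Quartz neutralizes very little acid, so we suspect that your R will be high, perhaps above 1. You might then describe a sluggish Pb reservoir as a rapidly replenishing one. We can't predict the size for tailings.

Please order Chelex samplers too, and run both resins on portions of the same pastes at the same temperature for 24 hours. If TK100 clearly exceeds Chelex, interpret Pb from Chelex, for which an R near 0.2 would mean limited resupply. Any TK100 Pb value without a partner should be reported only as an upper bound. Take your Sr from TK100.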